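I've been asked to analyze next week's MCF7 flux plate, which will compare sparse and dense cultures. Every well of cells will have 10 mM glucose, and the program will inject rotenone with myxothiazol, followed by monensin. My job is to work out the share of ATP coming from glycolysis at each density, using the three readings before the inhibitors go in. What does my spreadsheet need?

Monensin makes me pause. Once it and the respiratory inhibitors are present, MCF7 cells can show an apparent glycolytic capacity with no sugar at all, so a capacity estimate would call for sugar-free wells. But my readings come from glucose-fed cells before any drug. That residual signal belongs to a different state, and I have nothing to subtract. I'll convert acidification to proton production, remove the respiratory CO2 contribution, and calculate both ATP rates normally. Then I'll divide glycolytic ATP production by the total at each density.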